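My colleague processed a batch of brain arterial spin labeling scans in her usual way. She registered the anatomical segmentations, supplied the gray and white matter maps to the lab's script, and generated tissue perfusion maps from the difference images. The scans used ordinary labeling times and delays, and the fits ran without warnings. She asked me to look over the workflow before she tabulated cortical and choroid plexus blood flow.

Only two maps went into the script, although both targets border cerebrospinal fluid (CSF). That amounts to declaring the fluid free of label. In fact, labeled water gets into it and relaxes slowly, so the fit hands the surplus to nearby gray matter. Even with ordinary timing, she should expect cortex to read about 10% high and plexus about 30% high.

I recommend rerunning with the CSF map as a third column. For each delay and 5×5 kernel, she should regress the 25 difference values on the gray, white and CSF fractions, without an intercept. With multiple delays, she should first fit and remove the arterial component. Perfusion then comes from the gray matter coefficient, provided the segmentation puts the plexus in that class.

The new CSF coefficient should stay out of her table. It collects residual arterial signal too, which disqualifies it as a measure of blood–CSF exchange.

Evidence for better accuracy is limited to simple simulations, so she should keep the original maps and verify that the reductions cluster beside fluid spaces.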